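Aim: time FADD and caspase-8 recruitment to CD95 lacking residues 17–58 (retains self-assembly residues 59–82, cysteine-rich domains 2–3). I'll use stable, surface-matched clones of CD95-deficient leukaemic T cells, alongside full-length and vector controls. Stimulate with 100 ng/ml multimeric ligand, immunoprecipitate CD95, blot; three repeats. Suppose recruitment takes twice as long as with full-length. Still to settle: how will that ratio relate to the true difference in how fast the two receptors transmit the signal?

Matching surface expression equalises receptor number but not necessarily occupancy, so weaker ligand binding could masquerade as slower transmission. To explain the whole result, the deletion would have to roughly halve the rate of productive engagement. That is unlikely here. The main ligand contacts lie in cysteine-rich domains 2 and 3, the self-assembly segment remains, and the deletion removes the stretch preceding the disulphide-bonded core. Multimeric ligand also binds avidly, buffering modest affinity changes. A binding time course at 100 ng/ml would readily confirm this.

Recovery might also differ if the precipitating antibody recognises the deleted region. An antibody to a shared epitope avoids that, and normalising to precipitated CD95 and comparing times to half-maximal recruitment stops a weaker band from looking like a later one.

Finally, both clocks include ligand arrival and handling. A shared delay does not cancel in a ratio, but pulls it towards one. As a rough illustration, one shared minute in times of five and ten minutes makes the true ratio 2.25.

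The measured ratio should therefore approximate the real difference: the truncated receptor assembles its signalling complex about half as fast, with any shared delay slightly understating the slowing. Poorer ligand binding is unlikely to account for it.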